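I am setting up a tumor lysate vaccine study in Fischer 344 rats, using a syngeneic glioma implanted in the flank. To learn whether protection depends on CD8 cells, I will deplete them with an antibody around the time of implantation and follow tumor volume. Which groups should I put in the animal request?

Most designs compare antibody with isotype only in vaccinated animals, which could miss lost protection if the antibody also slows the tumor. Anti-CD4 appears to slow MOPC315 myeloma in vaccinated BALB/c mice, though extension to rat glioma is uncertain.

Request unvaccinated, tumor-implanted rats too, and give them anti-CD8 or isotype on the same schedule. If anti-CD8 slows their tumors, try transferring vaccinated donors' T cells, with or without the CD8 fraction, into naive rats before challenge, piloting first to see whether transfer works. Until you exclude an offsetting effect, treat retained protection as leaving the CD8 question open.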